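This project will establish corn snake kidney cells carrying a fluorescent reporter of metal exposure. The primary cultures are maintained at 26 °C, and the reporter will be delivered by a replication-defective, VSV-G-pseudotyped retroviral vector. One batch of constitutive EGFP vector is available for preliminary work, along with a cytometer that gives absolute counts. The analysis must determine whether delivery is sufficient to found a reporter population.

The cultures sit eleven degrees below the temperature at which this mammalian vector is normally used. Infecting only at 26 °C could therefore make usable cells appear resistant, so infection temperature will be chosen separately.

Replicate wells at about 40% confluence will receive identical EGFP doses with 4 µg/mL polybrene for 16 hours at 26, 30 or 37 °C, under biosafety level 2. Each temperature will have vector-free controls with and without polybrene, to separate chemical toxicity from heat damage. All wells will then be refed and kept at 26 °C.

On days three and seven, we will calculate yield as the live cell count multiplied by the EGFP-positive fraction. Feasibility will be judged from the highest-yielding condition in which division resumes. We expect warming to help, but the supporting evidence is sparse and concerns turtle cells, so no percentage is assumed. Heat injury will prompt a shorter exposure or use of 30 °C. Higher vector doses will be considered only after this comparison.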